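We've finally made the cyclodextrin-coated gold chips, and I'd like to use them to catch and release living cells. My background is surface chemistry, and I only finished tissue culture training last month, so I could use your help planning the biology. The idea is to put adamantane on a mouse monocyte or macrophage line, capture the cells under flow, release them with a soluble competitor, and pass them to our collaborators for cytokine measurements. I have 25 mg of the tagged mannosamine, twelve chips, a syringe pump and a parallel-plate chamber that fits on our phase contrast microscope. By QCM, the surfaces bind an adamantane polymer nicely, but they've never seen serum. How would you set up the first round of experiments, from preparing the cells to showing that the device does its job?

I'd start with RAW 264.7 cells and establish labeling before using any chips. They're forgiving and give a strong TNF response, but stick readily, so nonspecific adhesion is your main obstacle. Adamantane labeling can itself activate them and make them stickier, which could affect both capture and cytokines. Grow them in DMEM with 10% serum, below 80% confluence. If they prove too sticky, suspension THP-1 cells are easier, provided your collaborators can use human cells.

Assuming your sugar is peracetylated, make a 100 mM DMSO stock, solubility permitting, and try 0, 100, 200 and 400 µM for 48 hours with matched DMSO. A few milligrams will cover this, but keep cultures small, since 400 µM takes about 2 mg per 10 mL. Bulky tags can incorporate poorly, so check by flow cytometry with a fluorescent cyclodextrin polymer, with and without competitor. Stain for CD86 and CD11b too. If they rise, compare amantadine and untagged sugar to see whether the tag is responsible. Choose the lowest dose giving clear labeling and over 90% viability. If none does, use azido mannosamine followed by a DBCO-PEG-adamantane, and recheck activation.

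Meanwhile, repeat your QCM experiment after exposure to 0.1% BSA and to 10% serum. Capture without serum initially, and consider an oligo(ethylene glycol) backfill if fouling is heavy.

Lift cells with cold EDTA, since trypsin strips glycoproteins, then strain and resuspend at a million per mL in calcium- and magnesium-free HBSS. Degas the buffer, because bubbles strip cells. As starting settings, load at 0.1 to 0.2 dyn/cm² for five minutes and wash at 1 to 2, at room temperature. Release promptly, before cells spread, with 5 to 10 mM hydroxypropyl-β-cyclodextrin for ten minutes at the wash shear. Collect into complete medium and wash, since cyclodextrins extract cholesterol.

Spend three chips on tuning, then three each on labeled cells, untagged cells and labeled cells with competitor present, across three days. The competitor control is your best test of specificity, since those cells share any added stickiness. Count five fixed fields after washing, after a buffer-only mock release and after competitor. Fivefold capture over controls and 70% release would be encouraging.

Finally, replate equal numbers of released, competitor-only and untouched cells from one labeled batch, with and without 100 ng/mL LPS, and collect supernatants at six hours for TNF. Include unlabeled cells to separate the tag's effect from the device's, since activation can last at least two days after washout. Use sterile, low-endotoxin buffers and tubing, or the device itself may appear inflammatory.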